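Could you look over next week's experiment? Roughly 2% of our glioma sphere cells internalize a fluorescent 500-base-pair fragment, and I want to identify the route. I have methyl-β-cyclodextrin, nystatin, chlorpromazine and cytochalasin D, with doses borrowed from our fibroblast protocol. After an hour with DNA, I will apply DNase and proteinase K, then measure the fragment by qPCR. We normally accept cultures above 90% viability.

First find doses at which newly leaky cells are much rarer than your 2% of competent cells. A drug can inhibit only that minority, but it can let DNA into any cell it damages, and digestion does not reliably remove that signal.

Titrate each drug with an impermeant dye present during DNA exposure. The treated-to-control ratio is roughly r + kd/f, where r is the genuine uptake remaining, d the newly leaky fraction, f the competent fraction, and k the probe brightness of leaky relative to competent cells. At equal brightness, 2% leakage conceals total inhibition while passing your viability cutoff. To detect a halving, aim for about 0.2% or less. Fibroblast doses offer no assurance, because damage depends on cell type.

Confirm internal localization by confocal microscopy, then run your digestion and qPCR against a genomic reference. If leakage persists, change drugs or sort intact cells. These safeguards are unvalidated, so also count DNA-positive cells and suspect damage if their share grows. Name a route only when independent inhibitors repeatedly reduce internalized DNA.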